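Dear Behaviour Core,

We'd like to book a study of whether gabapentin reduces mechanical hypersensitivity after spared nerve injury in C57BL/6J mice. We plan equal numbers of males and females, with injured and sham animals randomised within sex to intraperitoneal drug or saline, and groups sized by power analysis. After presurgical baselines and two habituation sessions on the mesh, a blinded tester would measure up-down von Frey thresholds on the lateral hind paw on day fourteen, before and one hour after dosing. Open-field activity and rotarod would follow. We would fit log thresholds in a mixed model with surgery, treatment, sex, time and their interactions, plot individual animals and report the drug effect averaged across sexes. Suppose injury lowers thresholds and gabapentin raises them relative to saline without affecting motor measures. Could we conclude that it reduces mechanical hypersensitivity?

A von Frey threshold records the force at which a mouse withdraws its paw, so it depends on both sensation and the ability to respond. If gabapentin did nothing to hypersensitivity, I could still imagine thresholds rising through sedation or poor coordination. In that case, though, I would expect reduced open-field activity or worse rotarod performance. Those tests follow the one-hour measurement, when the drug should still be active, and you suppose that neither changes. The treated shams also help reveal any general dulling of responses, although their thresholds may sit near the top of the filament range.

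Could repeated testing or injection stress raise thresholds instead? Either could, but saline animals undergo the same handling, and the readings before dosing let you compare changes directly. Habituation also makes it less likely that exploratory movements will be mistaken for withdrawals.

I next consider whether numbness could pass for relief. Standard spared nerve injury denervates much of the sole, so probing the centre could give misleadingly high thresholds. You are testing the lateral paw, which the spared sural nerve supplies, and the fall from presurgical baseline would show that this skin is responsive and sensitised. Hypersensitivity is ordinarily well established by day fourteen, and spontaneous recovery within one hour is implausible.

Averaging across sexes could conceal a difference in response, but the groups are balanced, the interactions are modelled and individual animals are plotted. The average remains meaningful without implying equal benefit in each sex. Log thresholds also suit the roughly multiplicative spacing of the filaments. Withdrawal says little about ongoing pain, but your claim concerns only evoked mechanical sensitivity, which is what this test measures.

I would go ahead as planned. With the results you describe, I am confident that the risk of a motor or procedural explanation is small, and you could reasonably conclude that gabapentin reduces mechanical hypersensitivity in this model, at the tested dose and time, averaged across sexes.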